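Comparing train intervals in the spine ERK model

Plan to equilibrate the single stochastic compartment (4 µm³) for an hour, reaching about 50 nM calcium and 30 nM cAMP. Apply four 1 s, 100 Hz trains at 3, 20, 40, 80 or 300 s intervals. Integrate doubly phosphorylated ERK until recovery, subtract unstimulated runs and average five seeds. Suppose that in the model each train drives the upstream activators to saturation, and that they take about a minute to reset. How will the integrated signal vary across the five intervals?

I start from the saturation: a train arriving before the activators reset can only prolong their activity, whereas one arriving afterwards produces a full new response. If I crudely treat each train as opening a 60 s window, the total active times are about 69, 120, 180, 240 and 240 s across the five intervals.

I wonder whether 4 µm³, large for a spine, smooths away important fluctuations. It holds about 120 free calcium ions and 70 cAMP molecules at rest, so a real spine would be noisier. To reorder the intervals, though, noise would have to trigger switching or determine whether trains succeed. Saturating trains leave little room for that, so I expect volume mainly to affect scatter.

I also consider whether double phosphorylation could favour closely spaced trains. That would take strong downstream cooperativity or feedback, enough to offset a roughly threefold loss of drive, and nothing given suggests it.

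I therefore expect integrated ERK to be lowest at 3 s, rise through 20 and 40 s, and level off at 80 to 300 s. The last two should be similar, with 300 s slightly higher if resetting has a slow tail. As a rough estimate, the plateau will be three to four times the 3 s response, or less if ERK itself saturates.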